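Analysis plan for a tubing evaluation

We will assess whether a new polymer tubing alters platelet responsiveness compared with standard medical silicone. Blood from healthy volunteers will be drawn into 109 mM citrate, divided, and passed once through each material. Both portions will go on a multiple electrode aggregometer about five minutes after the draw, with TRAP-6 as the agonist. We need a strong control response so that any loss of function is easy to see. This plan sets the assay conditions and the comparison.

The usual first choice for strengthening the control response would be a calcium-containing diluent, since citrate binds calcium. Our schedule makes that choice doubtful. Its benefit applies to rested blood. Five minutes after collection, TRAP aggregation with calcium reaches only about 70% of its eventual level, whereas aggregation with plain saline has no such lag and appears to be greater. Calcium could thus shrink the signal we need.

1. The interval from draw to test will be fixed at five minutes for both materials, and the actual interval will be logged. Unequal waiting could otherwise be mistaken for a tubing effect.

2. The primary diluent will be calcium-free 154 mM NaCl (9.0 g/L). Should handling prove too slow, we will move all testing to one fixed time within 30–120 minutes and include 3 mM CaCl₂.

3. Each cell will hold 300 µL of warmed diluent and 300 µL of blood. After three minutes at 37 °C, it will receive 20 µL of 1 mM TRAP-6 (32 µM final). The endpoint will be the area under the curve over six minutes.

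4. A pilot will verify the diluent, because the reversal rests on sparse evidence, has no established mechanism, and may not hold after contact with tubing. Silicone-exposed blood from several volunteers will be tested in both diluents in parallel at five and 30 minutes. At each time, we will calculate the mean within-donor difference and its 95% confidence interval as mean ± t × SD/√n. Here SD is the standard deviation of the differences, n is the number of donors, and t has n − 1 degrees of freedom.

5. We will retain saline unless the pilot favours calcium at our working interval. The conditions will then be locked.

6. The main analysis will estimate the paired difference between polymer and silicone with the same formula. Any acceptance limit will be validated for this tube, diluent, agonist and delay.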